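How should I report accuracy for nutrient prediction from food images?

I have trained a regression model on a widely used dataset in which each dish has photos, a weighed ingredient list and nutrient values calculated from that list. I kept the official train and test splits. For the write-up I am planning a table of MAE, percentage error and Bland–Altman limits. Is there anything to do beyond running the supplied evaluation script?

Best answer: Yes, audit the labels before viewing your predictions. The script trusts them, yet a handful of wildly inflated ingredient weights can raise MAE and stretch your limits severalfold, even in an official dataset.

For each target and split, print quartiles, SD and extremes, and flag physically impossible values. Also compare each ingredient with its typical portions and verify the sums, because a normal dish mass can mask a bad component.

Look at the flagged photos. Repair weights only with independent evidence, such as an unmistakable decimal slip, and rebuild mass and all nutrients. Retain true large portions, omit unfixable records from the corrected set, and record every edit.

Now score the same predictions on both sets. Using d = prediction − reference, give MAE = mean(|d|), percentage error = 100 × MAE / that set's reference mean, and limits = mean(d) ± 1.96 × SD(d).

Publish both, with edit and exclusion counts. Original labels give comparability, and corrected ones better show accuracy. A clean audit needs only one table. Investigate any remaining outliers on the plots, but never delete on residual size alone.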